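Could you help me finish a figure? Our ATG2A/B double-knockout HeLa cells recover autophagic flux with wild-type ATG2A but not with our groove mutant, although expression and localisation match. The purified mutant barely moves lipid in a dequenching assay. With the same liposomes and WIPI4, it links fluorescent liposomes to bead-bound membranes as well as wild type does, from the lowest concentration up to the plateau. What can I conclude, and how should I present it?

You can conclude that your data support a requirement for lipid transfer. Failed rescue is ambiguous when a mutant might also be poor at holding two membranes together, which expression and localisation cannot reveal. Your bead titration shows that this exact mutant tethers normally, below saturation and under the conditions of your transfer assay. Present expression and localisation first, followed by the capture curves, transfer traces and flux. Then write, "The mutant retained tethering but lost transfer and failed to restore flux, supporting a requirement for lipid transfer by ATG2A."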